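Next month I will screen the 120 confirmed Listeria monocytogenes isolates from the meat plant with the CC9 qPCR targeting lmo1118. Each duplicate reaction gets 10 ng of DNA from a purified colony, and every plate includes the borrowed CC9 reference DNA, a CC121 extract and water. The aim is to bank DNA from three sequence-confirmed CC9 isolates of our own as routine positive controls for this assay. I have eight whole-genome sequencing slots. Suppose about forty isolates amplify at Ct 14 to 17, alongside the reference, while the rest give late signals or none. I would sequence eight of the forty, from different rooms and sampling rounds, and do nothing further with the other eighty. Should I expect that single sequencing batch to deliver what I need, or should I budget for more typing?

Ten nanograms of a roughly three-megabase genome is about three million copies, so Ct 14 to 17 is a reasonable range for a target present in every cell. Trace carryover or weak mispriming should appear much later. Agreement with the reference supports that reading, the CC121 and water wells would expose widespread contamination, and purified colonies make mixtures unlikely. I can be fairly sure that my forty isolates carry lmo1118.

Does carrying it make them CC9? The gene is a marker of the serogroup containing serotypes 1/2c and 3c, so it does not strictly define a clonal complex, and an unrelated carrier would amplify just as well. However, that serogroup is dominated by CC9, which is also common in meat processing. Exceptions should be a minority, and sequencing will identify any that I pick before they enter the control bank.

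I also have room for several disappointments, since I need only three successes from eight. Even if just 70% of the strong positives were CC9, eight roughly independent picks would supply at least three about 99 times in 100. The plausible way to fail is for an unusual clone carrying the gene to dominate this plant. I cannot exclude that, but nothing suggests it, and choosing across rooms and rounds reduces the chance of repeatedly sampling one local pocket. If my three turn out to be nearly identical CC9 isolates, they will still work as positive controls.

Some of the other eighty could be CC9 strains lacking the target. That would matter if I were estimating prevalence or the assay's sensitivity. For my purpose, an isolate that amplifies poorly would be a useless control whatever its ancestry, so resolving those results would not change what I bank.

I expect, with high confidence, that one batch will be enough. I will sequence the eight as planned, leave the eighty alone and budget for no further typing.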